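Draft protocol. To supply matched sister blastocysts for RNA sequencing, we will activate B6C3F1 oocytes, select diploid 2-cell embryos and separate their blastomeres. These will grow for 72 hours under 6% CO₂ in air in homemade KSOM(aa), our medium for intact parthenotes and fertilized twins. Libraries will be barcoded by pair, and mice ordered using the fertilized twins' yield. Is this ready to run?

Comments. The order rests on experience with two manipulations that have only been used apart. Conditions that suffice for either may not suffice for both, and separate successes cannot reveal this.

Here activation and splitting meet in one embryo. Split parthenotes can largely fail in KSOM(aa) although both of your familiar groups reach blastocyst, so you could be left with almost no pairs to sequence. The evidence comes from one laboratory, and the cause is unknown. Before ordering:

1. Start with a commercial single-step human IVF medium, such as SAGE 1-Step.
2. Compare it with at least one other, using about 25 split parthenotes each from shared activations.
3. Score the fraction of pairs giving two blastocysts.
4. Size the order from that fraction's lower confidence bound, allowing for activation and handling losses.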